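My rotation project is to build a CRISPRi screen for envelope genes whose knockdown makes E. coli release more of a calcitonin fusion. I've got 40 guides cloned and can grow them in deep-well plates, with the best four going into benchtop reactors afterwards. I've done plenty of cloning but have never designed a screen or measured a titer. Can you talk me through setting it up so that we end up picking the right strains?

Design the screen around peptide released per litre, with a separate measurement of lysis, because a strain that simply bursts can look like your best secretor.

Get the assay working first, and plan to rank reactor cultures by gel. Strong knockdown of lpp, and possibly other envelope genes, makes cells shed outer membrane vesicles. These probably enclose peptide, so acid treatment followed by HPLC can miss nearly all of it in reactors even when plates assay correctly.

For plates, I'd use reversed-phase HPLC with a wide-pore C18 column, a water/acetonitrile gradient containing 0.1% TFA, and detection at 214 nm. Run purified fusion as a standard curve and spike it into empty-vector supernatant, aiming for 80 to 120% recovery, though free peptide can't test extraction from vesicles. If the peak is too small or crowded, use an ELISA that recognizes your fusion. Then grow a whole plate of the non-targeting control, looking for well-to-well variation below about 15%.

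Screen three independent colonies per guide, on separate days with shuffled positions. Each plate needs about six non-targeting wells, medium blanks, a no-product control and, ideally, a known leaky strain such as an lpp mutant. Start with 0.5 mL cultures in 2 mL square wells at 30 °C, with breathable seals and 800 to 1,000 rpm on a 3 mm orbit. Use buffered medium resembling your reactor's. Keep precultures uninduced, since knockdown selects for escape mutants. Try partial and full dCas9 induction on separate plates, starting a few doublings before product induction to dilute existing envelope proteins.

Sample around 6 and 24 hours after product induction. Record OD600, spin, and freeze both supernatants and pellets. Compare titer and titer per OD with that plate's controls, and check lysis by measuring supernatant activity of a cytoplasmic enzyme such as glucose-6-phosphate dehydrogenase.

Retest the best eight to ten in flasks or slow-release glucose cultures, which better mimic fed-batch. Measure pellet product to distinguish better release from higher expression, confirm intact mass by LC-MS, and verify knockdown by RT-qPCR. A second guide against each hit guards against off-target effects, though you should also check downstream genes in the operon.

Choose four with reproducible gains, decent growth and little lysis, preferably from different pathways. Reserve reactor space for the non-targeting control too. For retests and reactors, heat untreated, unfiltered supernatant in SDS sample buffer and quantify it on a Coomassie-stained Tricine gel, alongside standards and a pre-induction sample. Trust HPLC once it matches the gel on each strain's early, middle and late samples. If they disagree, check how much you can actually purify before naming a winner.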